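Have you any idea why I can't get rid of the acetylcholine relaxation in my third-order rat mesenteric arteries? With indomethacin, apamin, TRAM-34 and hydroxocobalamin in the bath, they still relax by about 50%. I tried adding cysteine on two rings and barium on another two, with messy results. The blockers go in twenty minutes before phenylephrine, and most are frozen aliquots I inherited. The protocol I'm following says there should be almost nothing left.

My best bet is the missing NO synthase inhibitor. Hydroxocobalamin scavenges NO incompletely and largely spares nitroxyl, which contributes in these arteries. Next I'd suspect the inherited aliquots, especially apamin, which sticks to plastic.

Run four rings from one rat: your current cocktail, that plus L-NAME (100 µM), a fresh cocktail (100 nM apamin, 1 µM TRAM-34), and fresh plus L-NAME. Incubate for 30 minutes and match precontraction. An L-NAME effect implicates NO or nitroxyl, while improvement with fresh drugs implicates your stocks.

If relaxation survives both, add ODQ (10 µM) for stored NO, then iberiotoxin (100 nM) for BK channels. Losing it in 30 mM potassium would point to residual hyperpolarisation. Leave out cysteine and barium for now, as both can alter tone.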